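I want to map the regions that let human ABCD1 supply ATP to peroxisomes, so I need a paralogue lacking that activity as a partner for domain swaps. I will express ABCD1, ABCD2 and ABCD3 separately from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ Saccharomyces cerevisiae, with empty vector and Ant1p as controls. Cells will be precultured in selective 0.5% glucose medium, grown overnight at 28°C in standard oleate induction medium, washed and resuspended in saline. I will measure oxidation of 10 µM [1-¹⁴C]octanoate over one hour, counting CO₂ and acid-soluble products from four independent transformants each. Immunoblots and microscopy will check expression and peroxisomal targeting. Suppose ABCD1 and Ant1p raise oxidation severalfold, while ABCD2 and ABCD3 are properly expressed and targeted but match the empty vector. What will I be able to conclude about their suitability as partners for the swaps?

Octanoate enters peroxisomes largely as the free acid, and Faa2p needs matrix ATP to activate it. That makes oxidation a good reporter for Ant1p, which only moves nucleotides. My ABCD proteins also move acyl-CoAs, so they could change the signal in other ways. ABCD1 might bypass the ATP requirement by importing octanoyl-CoA, although yeast activates octanoate poorly in the cytosol, so I still favour ATP supply as the explanation for its rescue.

The negatives are harder to read. The blots and microscopy would exclude absent or misplaced protein, and the Ant1p rescue would show that the downstream pathway works in this strain. None of that shows that ABCD2 or ABCD3 can complete a transport cycle. Swapping in pieces of an inactive protein would map whatever breaks the transporter.

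Even a working paralogue could look negative, because these cells spend the night in oleate. The empty vector strain has little way to import oleoyl-CoA, whereas I expect ABCD2 and ABCD3 to restore that route. Washing removes external oleate but leaves stored lipid, which can keep feeding peroxisomes during the assay. That unlabelled substrate would compete with just 10 µM octanoate for CoA and the oxidation enzymes. If it is cleaved during import and reactivated inside, it would also consume matrix ATP. A paralogue could therefore admit ATP and still give no net gain in counts. ABCD1 rescuing under the same conditions does not exclude this, since the three differ in their fatty acid preferences.

Complete masking of a severalfold effect is far from certain, but it would be costly to miss. My chimeras could yield a tidy map of acyl-CoA preference that I would mistake for a map of ATP transport.

I could conclude only that ABCD2 and ABCD3 fail to restore octanoate oxidation after oleate growth, which leaves them as candidates. Before building swaps, I will confirm that they restore labelled oleate oxidation, and compare matrix ATP using peroxisomal luciferase in cells derepressed without oleate, with the same controls. I will take as my partner one that transports fatty acid yet leaves ATP at the vector level while ABCD1 raises it.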